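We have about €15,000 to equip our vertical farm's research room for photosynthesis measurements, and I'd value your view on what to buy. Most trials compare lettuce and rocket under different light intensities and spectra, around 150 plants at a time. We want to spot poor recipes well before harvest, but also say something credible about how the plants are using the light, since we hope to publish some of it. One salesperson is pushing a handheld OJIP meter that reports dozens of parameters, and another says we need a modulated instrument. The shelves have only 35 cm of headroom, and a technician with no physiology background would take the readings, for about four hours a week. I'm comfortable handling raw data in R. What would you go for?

I'd buy the modulated (PAM) instrument. It measures how plants use light under your actual recipes, whereas OJIP's many parameters mostly derive from a few points on one dark-adapted curve.

I'd budget roughly as follows, subject to quotes:

1. Allow €9,000 to €12,000 for a portable PAM with a light-sensing leaf clip, dark clips and raw data export. Try the Walz MINI-PAM-II, whose fibre optic suits low shelves, and insist on a demonstration under your LEDs.
2. Spend about €2,000 on a PAR spectrometer, unless you have one, since reviewers will expect measured spectra.
3. Put the remainder into a camera and balance. Canopy expansion often reveals poor recipes earlier than fluorescence does.

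Have the technician measure ΦPSII and light in place on 10 to 15 plants per recipe weekly, at a consistent leaf age and time of day. Add Fv/Fm on a subset after 30 minutes of darkness, using the same spots so you can calculate NPQ. With tray photographs, that should fit four hours.

Dimmer recipes give higher ΦPSII even when growth is worse, so plot it against light intensity, and replicate recipes across shelves or runs.

If quotes run high, a MultispeQ is a much cheaper alternative. OJIP is better for rapid stress screening, and for claims about carbon gain I'd borrow a gas exchange system.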